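One kind of organelle goes dark, yet another still glows. That can happen in leaves when two interacting proteins, one very small, exchange the fragments of fluorescent protein they carry. Possibly a fragment covers a targeting signal.

My other reading concerns tethered DNA, where a dye marking each molecule's position can attract the label on an incoming protein and imitate binding. In both cases, the particular combination of labels and carriers helps create the result.

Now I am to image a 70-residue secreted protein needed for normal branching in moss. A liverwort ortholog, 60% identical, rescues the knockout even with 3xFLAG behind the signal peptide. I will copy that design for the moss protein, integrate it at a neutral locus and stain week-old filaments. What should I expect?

Changing the carrier makes a new combination, much as exchanging fragments does. I could get bright staining from a useless molecule and mistake it for the working protein. The DNA dye can be cut off after mapping, but my tag must stay.

Among small fungal proteins, one tag can spare an ortholog and inactivate its interchangeable partner without misdirecting it. Nobody knows why, and in moss this is only a suspicion, but I should allow for no rescue at all. I'll count branches against wild type, knockout and untagged complement, testing a shorter tag and a second position too. I'll keep the liverwort fusion as a surrogate, and check its location against blots of untagged moss protein in fractionated tissue.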